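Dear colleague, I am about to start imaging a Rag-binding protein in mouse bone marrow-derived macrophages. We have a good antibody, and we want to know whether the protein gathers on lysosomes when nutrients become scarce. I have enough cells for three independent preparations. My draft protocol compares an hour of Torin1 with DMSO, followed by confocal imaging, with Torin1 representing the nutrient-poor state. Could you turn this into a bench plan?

The most important change is to add cells that are really starved. Starvation and Torin1 both lower mTORC1 activity, but they can move a Rag partner in opposite directions. In cultured human cells, nutrient removal increases lysosomal AP-5/SPG11/SPG15, while Torin1 or rapamycin reduces it below the fed level. For a different partner in mouse macrophages, assume neither that pattern nor a matching response.

1. Split each preparation into fed, drug and starvation groups, and treat them at the same time.

2. Give the drug group 250 nM Torin1 in complete medium and the fed group matching DMSO. Wash the starvation group three times and leave it in PBS containing calcium and magnesium. Begin with 1 h at 37°C.

3. Fix all coverslips in 3% formaldehyde and permeabilize with 0.1% saponin.

4. Stain for your protein and mTOR together, and stain for LAMP1 in parallel to identify lysosomes. In human cells, mTOR leaves lysosomes on starvation and stays under the drug, so this channel shows whether your treatments differ in that way too. Its position does not reliably predict another protein's recruitment, so score yours directly.

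5. Collect confocal images with identical settings and no saturated pixels.

6. Apply one threshold and count puncta in at least 20 cells per group in each of the three preparations. Leave overall brightness out of the score, because a cell can look brighter when protein is released.

7. Compare each treatment with the fed group from the same preparation. Agreement would let you use Torin1 for this readout later, whereas disagreement means neither replaces the other.

For this project, plate all three groups from every preparation, and use the starved-to-fed comparison to state whether scarcity recruits your protein.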